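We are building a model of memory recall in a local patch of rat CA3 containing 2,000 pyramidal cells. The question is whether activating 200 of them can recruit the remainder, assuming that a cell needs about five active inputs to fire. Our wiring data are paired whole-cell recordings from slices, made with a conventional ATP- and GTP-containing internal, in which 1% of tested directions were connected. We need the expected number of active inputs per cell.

A synapse is counted only if it still transmits after the pipettes arrive, and spilled ATP and GTP may silence it beforehand. Thus the detected rate is d = p × s, where p is connectivity and s is the fraction remaining detectable. Clean traces cannot establish s.

Active inputs average 200p, giving two at p = 0.01 but ten at 0.05, on opposite sides of your threshold. Use 0.05, probably still an underestimate, and sweep from 0.01 to 0.15. Because the masking's size is uncertain, check it by interleaving standard and nucleotide-free recordings, about 500 directions each.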